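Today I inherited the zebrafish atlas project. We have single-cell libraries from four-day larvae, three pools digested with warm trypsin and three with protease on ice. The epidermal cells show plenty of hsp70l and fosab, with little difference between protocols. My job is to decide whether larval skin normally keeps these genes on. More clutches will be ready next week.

I am tempted to treat the ice samples as untouched skin, but cells on ice can still turn on heat shock genes and add a cold response of their own. Equal counts could mean both protocols induced them. For now I will write "origin unresolved." There is too little evidence to guess the size of the bias.

I need to know when these molecules were made. Next week I will repeat both digests in replicate with 10 mM 4-thiouridine, for 30 minutes under foil. Unlabeled siblings will give me background and show whether the label disturbs expression. I also need intact larvae labeled for 30 minutes and then homogenized, or I could mistake fast turnover for induction.

After iodoacetamide treatment and sequencing, I will compare T-to-C conversions per sequenced reference T, gene by gene. High rates only in the labeled digests would implicate our handling. Then I will drop molecules with at least two conversions, recluster without changing settings, and vary that cutoff. Whatever signal remains gets cautious wording, because labeling misses some new RNA.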